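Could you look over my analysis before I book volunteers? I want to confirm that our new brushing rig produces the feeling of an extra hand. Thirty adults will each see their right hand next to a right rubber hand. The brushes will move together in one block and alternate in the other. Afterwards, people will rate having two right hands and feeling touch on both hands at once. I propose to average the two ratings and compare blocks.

Averaging those two ratings is the usual approach, and its weakness is that it can conceal a change in ownership when touch ratings stay high. That happens when a matching rubber hand is compared with a wrong-sided one. Your model is a right hand in both blocks, and only the timing changes. The pooled score detects the illusion against asynchronous brushing, so your plan is sound.

Have half the volunteers start with simultaneous strokes and half with alternating strokes. Keep the hand positions, brushing duration and response scales the same throughout.

For each person, add the two ratings within a block and divide by two. Subtract the alternating score from the simultaneous score, which leaves you with thirty differences. Test their mean against zero with a paired t test, and report it with a 95% confidence interval.

Write that average into your protocol as the primary outcome. If it is reliably higher with simultaneous brushing, conclude that the rig produces the illusion and put it into service.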